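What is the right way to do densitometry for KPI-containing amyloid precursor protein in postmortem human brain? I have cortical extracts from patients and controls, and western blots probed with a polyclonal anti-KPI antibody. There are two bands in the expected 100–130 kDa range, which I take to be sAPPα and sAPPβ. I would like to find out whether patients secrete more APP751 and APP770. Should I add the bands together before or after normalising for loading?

**Best answer**

Do not add them. In cortex, anti-KPI can detect an extra band near 100 kDa that neither sAPPα nor sAPPβ antibodies recognise. It may be immature APP or the related protein APLP2, and including it could hide or create a group difference.

The upper band can itself contain sAPPα, sAPPβ and full-length APP. Cleavage removes only about 5–10 kDa, and glycosylation also shifts migration, so size cannot reliably separate them.

1. Check your buffer. Detergent extracts retain full-length APP even after ultracentrifugation. Detergent-free, high-speed supernatants should be enriched for secreted forms, but confirm this with an antibody against APP's intracellular C-terminus.
2. Run pooled extract on a 7.5% gel. Probe with rabbit anti-KPI and mouse cleavage-specific anti-sAPPα in separate fluorescence channels. Put anti-sAPPβ on parallel lanes if it is also from rabbit.
3. Find the KPI band that overlaps the upper sAPPα band, and record its position against the ladder. The lower sAPPα band comes from APP695, which lacks KPI, so lying near it proves nothing.
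4. Draw a tight, fixed-size box around the upper KPI band only, with its lower edge at the intensity minimum above the 100 kDa band. Keep background regions off both bands, and check the box against the overlap on every co-probed membrane.
5. Record the lower band separately as unidentified. Decide before unblinding how to treat lanes where the bands merge.
6. Normalise the upper band for loading and report it as APP-KPI immunoreactivity, which pools APP751 and APP770.

Call that value secreted only if you have excluded full-length APP. Otherwise, measure the upper band detected by each cleavage-specific antibody. Any claimed rise in secretion should appear there too.

The evidence for the extra band is limited to one antiserum and a few frontal cortex extracts. Your own co-probe will show whether it is present and how much signal it contributes.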